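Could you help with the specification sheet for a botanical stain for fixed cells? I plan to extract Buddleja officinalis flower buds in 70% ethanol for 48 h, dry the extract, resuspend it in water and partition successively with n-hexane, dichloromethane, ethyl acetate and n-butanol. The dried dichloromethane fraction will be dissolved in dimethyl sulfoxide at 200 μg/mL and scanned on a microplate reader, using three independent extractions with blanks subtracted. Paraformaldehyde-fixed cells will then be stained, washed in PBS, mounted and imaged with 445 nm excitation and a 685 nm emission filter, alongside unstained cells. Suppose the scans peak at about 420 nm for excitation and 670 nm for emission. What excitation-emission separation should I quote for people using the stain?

Excitation near 420 nm with emission near 670 nm, in a fairly nonpolar plant fraction, strongly suggests chlorophyll-type pigments such as pheophytins or pheophorbides. These absorb intensely in the violet, relax internally to their lowest excited state and emit in the red. The spectra don't prove that identity, but it is much the likeliest explanation for such a wide gap.

That bears on whether a measurement in dimethyl sulfoxide will hold for people imaging washed, mounted cells. Solvent would matter if the gap came from a charge-transfer dye, whose emission can move by many tens of nanometres with polarity. In chlorophyll-type pigments, the bands are set mainly by the rigid ring system and typically move by only about 5 to 15 nm between environments. They can aggregate in water, but the aggregates are largely nonfluorescent, so this mostly costs brightness. The signal left after washing should come mainly from pigment held in membranes or hydrophobic protein sites, with peaks close to those in organic solvent. Shifts of that size are small against a 250 nm gap and would not change anyone's choice of filters.

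I would therefore quote about 250 nm, with this wording: "Excitation maximum approximately 420 nm; emission maximum approximately 670 nm; excitation-emission separation approximately 250 nm (measured in DMSO at 200 μg/mL)." Add the mean and spread of the peaks from your three extractions. Keep your term "separation", because a strict Stokes shift is measured from the lowest-energy absorption band, which for these pigments lies close to the emission.

List 445 nm excitation and the 685 nm emission filter separately as the imaging settings, with their bandwidths. Both lie somewhat to the red of the peaks, and your stained and unstained slides will show users how much contrast to expect with them.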